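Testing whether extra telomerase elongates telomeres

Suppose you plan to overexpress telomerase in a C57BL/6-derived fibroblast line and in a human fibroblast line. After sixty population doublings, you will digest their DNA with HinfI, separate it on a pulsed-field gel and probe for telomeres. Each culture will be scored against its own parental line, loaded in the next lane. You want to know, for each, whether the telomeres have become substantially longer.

The smear in each lane arises because HinfI cuts most of the genome into small pieces while sparing telomeric repeats. Each surviving terminal fragment consists of a repeat tract and the adjoining DNA out to the nearest cut site, so it is longer than the tract itself.

This matters when fragment size is taken as repeat length, or when one species is measured against another. In C57BL/6-derived fibroblasts, the gel mean can lie some 10 kb above the sequenced median, and mouse cells that line up with human cells can have much shorter repeats. Such questions need long-read sequencing.

Here, however, each culture is judged against its own parent. The two share their subtelomeric restriction sites, so the adjoining DNA contributes about equally to both lanes, and a large upward shift reflects added repeats.

Proceed in the ordinary way. Calculate the mean terminal restriction fragment length for each lane, subtract the parental value from that of the overexpressing culture, and report a substantial, reproducible increase as elongation in that line.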